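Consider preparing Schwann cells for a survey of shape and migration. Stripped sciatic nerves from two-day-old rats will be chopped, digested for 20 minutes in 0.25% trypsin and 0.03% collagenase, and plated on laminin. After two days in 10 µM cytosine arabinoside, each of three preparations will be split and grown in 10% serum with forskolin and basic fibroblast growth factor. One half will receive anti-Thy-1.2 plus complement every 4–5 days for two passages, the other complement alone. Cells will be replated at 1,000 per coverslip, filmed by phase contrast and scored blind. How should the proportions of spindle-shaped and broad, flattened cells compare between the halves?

Broad, flattened cells could be either Schwann cells or surviving fibroblasts. Cytosine arabinoside kills many dividing fibroblasts, but survivors can regrow in serum and basic fibroblast growth factor. Antibody and complement are meant to remove them through their surface Thy-1, which would leave a larger share of spindle-shaped cells.

That requires the antibody to bind. Rats carry the Thy-1.1 determinant, whereas anti-Thy-1.2 recognises the form found in most laboratory mouse strains. It will not direct complement against these fibroblasts, so both halves effectively receive complement alone.

Similar results would therefore be no evidence that the flattened cells are Schwann cells. To find out, use a complement-fixing anti-Thy-1.1 antibody and identify the filmed cells afterwards by S100 or Sox10 staining.

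As written, the two halves should have about the same proportions of spindle-shaped and flattened cells, with the same fibroblast contamination in each.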